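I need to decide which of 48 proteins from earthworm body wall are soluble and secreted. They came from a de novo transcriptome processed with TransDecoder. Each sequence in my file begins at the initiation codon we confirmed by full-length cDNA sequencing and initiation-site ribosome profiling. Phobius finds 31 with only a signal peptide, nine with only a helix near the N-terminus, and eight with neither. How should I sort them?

Keep the 31 as your predicted soluble secreted proteins. An early helix deserves a second look when TransDecoder may have begun upstream of the real start, because surplus residues can disguise a signal peptide from Phobius. In that case you would trim to the closest methionine before the helix and predict again. Your starts are experimentally confirmed, however, so trimming would remove real residues and could make an anchor look like a signal peptide. Filter as usual, listing the nine as predicted membrane proteins and the eight as having no detected signal peptide.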